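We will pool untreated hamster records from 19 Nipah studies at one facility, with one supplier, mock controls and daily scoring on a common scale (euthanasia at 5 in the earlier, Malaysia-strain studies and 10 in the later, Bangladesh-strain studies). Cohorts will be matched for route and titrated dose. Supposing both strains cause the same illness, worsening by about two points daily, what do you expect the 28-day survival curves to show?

Picture one hamster as its illness progresses. It scores about 2 after one day of signs, 4 after two, 6 after three, 8 after four and 10 after five. In a Malaysia-strain study, it is euthanised at the third day's check. In a Bangladesh-strain study, the same animal goes back into its cage and stays until the fifth. The recorded death therefore captures a different stage of the same illness, and that difference coincides exactly with strain.

Five points at two points daily is about 2.5 days, or two to three with daily checks. That is substantial for an acute disease whose deaths cluster within days. Matching route and dose cannot remove it, and healthy mock controls will never reveal it. Some animals might die before reaching 10, shortening the gap, or recover after passing 5, raising Bangladesh survival. Under the steady worsening you specify, however, recovery should contribute little.

I expect the Malaysia curve to fall about two to three days earlier, with the Bangladesh curve similar in shape but shifted later, and both reaching about the same survival by day 28. A pooled log-rank test could well be significant, making Malaysia look more rapidly lethal purely because of the euthanasia rule.

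Use the daily records to redefine the event in every animal as the first score of 5 or more, or death if earlier. On your supposition, those curves should overlap. Avoid simply censoring the euthanised animals, since their removal depends on how sick they were.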